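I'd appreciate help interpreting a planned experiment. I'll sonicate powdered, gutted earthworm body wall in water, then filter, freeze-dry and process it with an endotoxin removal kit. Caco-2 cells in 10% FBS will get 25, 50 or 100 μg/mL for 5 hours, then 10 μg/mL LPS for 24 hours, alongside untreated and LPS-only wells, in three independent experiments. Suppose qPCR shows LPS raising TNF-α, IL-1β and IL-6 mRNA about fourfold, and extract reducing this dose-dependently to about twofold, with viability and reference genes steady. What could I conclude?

Earthworms carry bacteria, so it is natural to ask whether endotoxin surviving the cleanup could affect these readings. Even a generous residue of 1 ng per μg of extract would add only 0.1 μg/mL at your top dose, or 1% of the challenge, and gutted, kit-treated material should contain far less. Any added stimulation would also push cytokines up, whereas you see them fall. To mimic protection, the residue would have to induce LPS tolerance within five hours, which is unlikely from traces in Caco-2 cells, since they respond weakly to LPS and give only fourfold induction at 10 μg/mL. Steady viability and reference genes also argue against the fall reflecting sick cells.

You can conclude that pretreatment with the extract dose-dependently dampens LPS-induced TNF-α, IL-1β and IL-6 mRNA expression in Caco-2 cells. At the top dose it roughly halves transcript levels, removing about two-thirds of the rise above baseline, which is an anti-inflammatory effect at the mRNA level in this model.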